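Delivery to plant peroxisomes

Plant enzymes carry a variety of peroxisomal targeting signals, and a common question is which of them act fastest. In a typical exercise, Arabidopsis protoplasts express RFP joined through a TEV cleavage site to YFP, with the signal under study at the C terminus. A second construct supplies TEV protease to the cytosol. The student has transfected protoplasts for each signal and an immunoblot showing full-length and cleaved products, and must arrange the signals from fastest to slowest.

The ranking should come from microscopy of RFP. A blot reveals whether a molecule was cut but cannot reveal where. Since peroxisomes import folded complexes, bound protease probably enters and continues working, making fast signals resemble slow ones. RFP that has entered remains there despite later cleavage.

Image living protoplasts under fixed, nonsaturating confocal settings, at matched protease levels that leave RFP detectable in both compartments. Identify peroxisomes by YFP, subtract background, and calculate B as mean peroxisomal RFP intensity over mean cytosolic RFP intensity. Then calculate the imported fraction, f = Bv/(Bv + 1 − v), where v is the peroxisomal volume fraction. The formula treats everything else as cytosol, so exclude the large vacuole and the chloroplasts when estimating v. Faster signals give larger values of f. The fractions are rough, but an error in a shared v leaves the order unchanged.

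Verify that RFP is punctate without protease and diffuse without a signal. Entry of the protease remains an inference, and an imaged fraction well above the blot's intact fraction is a practical sign of cleavage inside.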